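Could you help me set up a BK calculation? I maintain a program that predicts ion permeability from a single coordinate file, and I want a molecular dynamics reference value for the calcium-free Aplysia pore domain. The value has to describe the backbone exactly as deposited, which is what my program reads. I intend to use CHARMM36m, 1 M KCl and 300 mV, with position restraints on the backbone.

Keep your restraints on. They would be a problem if you were asking which functional state the structure represents, since this pore conducts freely when held but compacts and largely dries when let go. Your benchmark concerns the deposited geometry itself, and release would substitute a different conformation.

Equilibrate the solvent and membrane around the held backbone, keep lipid tails out of the cavity, and apply your voltage in independent replicas. Convert net potassium crossings per unit time into current, and enter the mean as the value for the restrained, deposited coordinates.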